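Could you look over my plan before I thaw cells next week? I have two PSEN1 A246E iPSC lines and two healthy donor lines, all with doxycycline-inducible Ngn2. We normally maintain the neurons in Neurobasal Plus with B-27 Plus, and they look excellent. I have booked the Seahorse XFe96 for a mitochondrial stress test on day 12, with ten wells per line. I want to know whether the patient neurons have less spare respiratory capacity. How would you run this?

I would change the supplement and book a second run on day 20. In antioxidant-rich medium like yours, mutant neurons can match or slightly exceed control capacity, probably because the medium buffers the stress that separates them.

1. Give doxycycline for five days. If you need an earlier answer, co-induce miR-9/9* and miR-124 from a construct without Bcl-xL, which could also conceal stress.

2. On day 5, remove doxycycline and put all four lines into Neurobasal Plus with **2% B-27 minus antioxidants**. This is your primary condition. Add 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. The ascorbate means some antioxidant remains.

3. Change the medium every three days. Carry parallel wells that differ only in receiving complete B-27. If your healthy lines deteriorate, shorten the withdrawal by the same amount for all four.

4. Assay on days 12 and 20 in 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. You do not need low glucose. With the microRNAs, the deficit can show by day 12. With your current construct it may take until day 20, so do not stop at an early negative.

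5. Inject 1 µM oligomycin, FCCP titrated around 0.5 µM, and then 0.5 µM rotenone and antimycin A. Subtract the final rate from both the FCCP rate and the last baseline rate. Divide the first result by the second for spare capacity.

6. Count nuclei and stain for maturation markers to rule out cell loss or slower differentiation. Score the fraction of CellROX-positive neurons for corroboration.

The evidence is limited and other labs' experience is mixed, so pilot both media to check the effect and its size in your lines. If you find a deficit, call it vulnerability under reduced antioxidant support.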